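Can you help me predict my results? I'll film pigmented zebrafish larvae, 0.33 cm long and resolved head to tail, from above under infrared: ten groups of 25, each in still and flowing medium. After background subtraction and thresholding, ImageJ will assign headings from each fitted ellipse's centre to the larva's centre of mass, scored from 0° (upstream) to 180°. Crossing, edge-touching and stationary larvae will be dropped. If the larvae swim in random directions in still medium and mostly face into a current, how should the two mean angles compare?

Your headings depend on a small offset, so head–tail errors are worth sizing up. ImageJ centres its ellipse on the outline's centroid, while centre of mass is intensity-weighted. Measure the latter on the background-subtracted greyscale image with larvae bright, because the two coincide on a binary mask. The pigmented eyes and thick head should then pull it forward by roughly 0.1 mm, or a couple of pixels at 50 µm per pixel, comfortably above subpixel centroid noise. Occasional reversals would only shrink the contrast: flipping 10% would turn a true mean of 40° into 50°, and erasing the effect would take about half. Random headings would still average 90°.

Dropping stationary larvae could also remove some that are holding position upstream. However, larvae swim in bouts roughly once a second and drift between them, so most actively orienting fish should still register as moving.

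Expect about 90° in still medium and a clearly smaller mean in flow. As a rough illustration, if 70% face upstream with an average deviation of 20° and the rest are random, the mean will be about 41°, or nearer 50° with some head–tail errors.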